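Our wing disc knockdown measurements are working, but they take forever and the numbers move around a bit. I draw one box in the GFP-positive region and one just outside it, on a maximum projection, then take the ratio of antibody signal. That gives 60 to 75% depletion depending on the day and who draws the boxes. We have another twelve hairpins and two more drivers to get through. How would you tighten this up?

I'd replace the boxes with a Fiji macro that defines regions from the GFP channel, and drop the maximum projection, which exaggerates noise and mixes in peripodial signal. Your 60 to 75% spread could easily come from box placement and background alone.

Sum a fixed number of slices through the disc proper, say five at 1 µm spacing. Outline the pouch, blur the GFP with a sigma of about 2 pixels, and apply an Otsu threshold. Shrink both the positive and negative regions by about 5 µm to exclude the boundary, and add a DAPI mask if the protein is nuclear. Subtract background from both means before taking the ratio, ideally using tissue stained without primary antibody. Have the macro process whole folders and save overlays, so you only need to check the outlines.

Keep larval stage, fixation and imaging settings constant, with no saturated pixels. Normalise to a control hairpin for each driver, since the two regions may differ naturally, and include your current hairpin in each batch as a reference. Once per driver, check that the GFP-negative region stains as brightly as in control discs, since RNAi can reach cells without visible GFP and make you underestimate depletion.

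Try the macro on existing images first. If the day-to-day spread remains, look at staining and incubator temperature. Then screen all twelve hairpins with one driver at five or six discs each, and take only the best two per gene to the other drivers, with about ten discs from each of three independent crosses.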